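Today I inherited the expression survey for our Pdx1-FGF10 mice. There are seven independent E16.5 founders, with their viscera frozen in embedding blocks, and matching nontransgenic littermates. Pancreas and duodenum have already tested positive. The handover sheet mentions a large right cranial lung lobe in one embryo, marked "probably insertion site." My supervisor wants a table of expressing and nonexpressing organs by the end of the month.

Expression at E16.5 reflects both where the promoter first came on and what happened to those cells afterward. Lung has a little PDX1 at E12.5 that is normally undetectable two days later. If those cells also make FGF10, they can apparently stay immature, expand and keep expressing. So I cannot dismiss that large lobe. With this construct, I would expect three or four of my seven founders to have abnormal lungs.

My main job is to identify and section every lobe in all seven, giving each its own row. One representative section could miss the only affected lobe. I will hybridize several levels for transgene RNA and scrape each lobe separately from adjacent sections for transgene-specific RT-PCR. Littermate lungs will define background, since even ordinary-looking transgenic lobes might have seen FGF10 earlier.

If other founders show the same change, the insertion explanation becomes unlikely. I will add PDX1 and FGF10 double staining, because the maintenance idea is plausible but unproven. Any organ I have not properly surveyed goes into the table as "not determined."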